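Induced gene deletion is meant to reveal what mouse sperm precursors do without a protein. If they need it, deficient cells die within days, leaving mainly cells that escaped deletion. Late samples therefore understate the deletion. More generally, a system that keeps changing can erase its own evidence.

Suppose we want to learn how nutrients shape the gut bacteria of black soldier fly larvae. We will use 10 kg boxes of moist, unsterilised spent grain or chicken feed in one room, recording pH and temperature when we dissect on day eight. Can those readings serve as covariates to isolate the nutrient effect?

Here too, one closing observation represents a changing history, so passing differences will be underestimated.

| Testis | Rearing box |
|---|---|
| Deletion is induced | Feed starts fermenting |
| Deficient cells appear, then die | Heat builds, then escapes |
| Survivors look normal | Final temperatures agree |

The analysis could thus credit nutrients with changes caused by heat. Substrates warm on different schedules, and a mid-trial gap above 20 °C can close by harvest.

Collecting earlier helps with the mice, but larvae live through the whole history. Record each box's core temperature and pH at least daily, and test the diet-by-time interaction with boxes as units. If only one diet runs hot, statistical adjustment cannot reliably separate the causes, so report the combined effect of feed and conditions.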